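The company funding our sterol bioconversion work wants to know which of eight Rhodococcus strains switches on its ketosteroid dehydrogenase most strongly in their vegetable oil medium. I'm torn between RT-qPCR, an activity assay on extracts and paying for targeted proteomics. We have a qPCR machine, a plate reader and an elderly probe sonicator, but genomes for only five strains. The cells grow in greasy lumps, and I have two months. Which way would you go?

I'd go with the activity assay. It needs no genomes and measures working enzyme, which is probably what the company cares about. Rhodococcus strains often carry several ketosteroid dehydrogenase genes, so qPCR could miss the important one, and both primers and peptides are hard to compare across strains.

Grow three independent cultures of each strain in the oil medium, with and without sterol, and sample early and late in conversion. Vegetable oil contains sterols itself, so include an oil-free baseline. Harvest whole small flasks, since lumps make aliquots unreliable, and collect any floating cells. Wash with cold buffer containing 0.05% Tween 80, then twice without it.

Sonicate on ice, 10 seconds on and 20 off, for 5 to 10 minutes of total on time. Spin gently and take the extract from beneath the fat, checking the pellet for activity too. Start with 50 mM Tris at pH 7.5, 0.1 mM DCPIP, 1.5 mM phenazine methosulfate and 0.25 mM androstenedione, and follow the fall at 600 nm at 30 °C. Keep the dyes dark and subtract a solvent-only blank for every extract. Normalize to extract protein, since OD is meaningless with lumps, and report both specific activity and fold induction, as the winners may differ.

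Spend two weeks getting this working on your lumpiest strains, three on the comparison, and the rest confirming the top two by product formation on TLC or HPLC. If the sonicator releases little protein, check its tip for pitting or vortex with 0.1 mm beads. If background dye reduction swamps the signal, use the chromatography for all eight.

RT-qPCR is better only if the company specifically wants transcription, in which case send the three missing genomes for sequencing now. For the RNA, Rhodococcus resists ordinary lysozyme doses, so give 10 mg of washed cells an hour at 37 °C in 100 µL of 40 mg/mL lysozyme, then use a silica column kit with DNase. Expression may shift during that hour, so check against cells stabilized at harvest. I'd save proteomics for finding out which isoenzyme is responsible in the winner.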